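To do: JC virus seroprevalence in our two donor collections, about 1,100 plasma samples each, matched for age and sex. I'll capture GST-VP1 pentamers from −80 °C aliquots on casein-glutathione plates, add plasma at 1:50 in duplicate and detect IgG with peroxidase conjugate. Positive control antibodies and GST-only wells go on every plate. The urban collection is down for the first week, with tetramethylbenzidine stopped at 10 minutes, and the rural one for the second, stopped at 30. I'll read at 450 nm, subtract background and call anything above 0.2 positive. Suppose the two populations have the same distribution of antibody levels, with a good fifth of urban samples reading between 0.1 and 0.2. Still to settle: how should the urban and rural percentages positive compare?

I'm comparing both collections against one fixed absorbance, so I need equal antibody levels to give equal colour. Peroxidase keeps converting tetramethylbenzidine until it is stopped, and weak wells use little substrate, so 30 minutes should give roughly two to three times the 10-minute signal. Subtracting the GST-only background won't remove that, because the specific signal grows too.

A sample reading 0.1 to 0.2 under urban conditions would therefore read about 0.2 to 0.6 under rural conditions. That carries essentially the whole fifth across the cut-off, along with some samples just below 0.1.

Could ordinary day-to-day variation matter as much? I'd expect roughly 10 to 20% in signal, enough to flip borderline samples but small beside a doubling or tripling. The positive controls might reveal the timing effect, but they won't correct a fixed threshold.

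I expect the rural percentage positive to come out about 20 points higher, possibly more, despite identical antibody distributions. I'd use one development time for everything, with the cut-off validated at that time, and mix both collections on each plate across both weeks. The percentages should then agree within sampling error.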